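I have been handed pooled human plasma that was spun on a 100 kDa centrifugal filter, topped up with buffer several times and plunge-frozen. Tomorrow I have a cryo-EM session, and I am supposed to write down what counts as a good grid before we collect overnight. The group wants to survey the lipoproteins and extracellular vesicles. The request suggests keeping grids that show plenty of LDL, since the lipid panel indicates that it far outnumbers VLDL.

If I insist on clear LDL, I will probably discard good grids. The filter keeps immunoglobulins, fibrinogen and some albumin despite washing, and an image superimposes everything through the ice. Overlap is roughly number concentration × particle footprint × ice thickness, which means about fourteen albumins per LDL for undiluted plasma in 100 nm ice. Our washed sample should still be grainy enough to hide LDL, while larger VLDL stands out.

I will therefore pass thin vitreous ice with discernible VLDL, meaning filled spheres of 30–80 nm without a bilayer. I will accept granularity and label 18–25 nm candidates as putative LDL. Vesicles of around 50 nm should be occasional, so I won't require them. Pilot counts will set how many images we collect.

A 35 nm size exclusion column would clear the background but also deplete LDL, so sizing LDL needs a separate isolation or NMR. The evidence for masking is only qualitative. I can check it by imaging equal amounts of purified LDL in buffer and in our retentate.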